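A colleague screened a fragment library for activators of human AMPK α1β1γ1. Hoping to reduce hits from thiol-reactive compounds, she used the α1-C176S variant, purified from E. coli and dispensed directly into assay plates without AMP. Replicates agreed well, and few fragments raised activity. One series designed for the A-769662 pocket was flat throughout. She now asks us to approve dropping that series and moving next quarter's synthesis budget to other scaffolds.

I would hold that decision, because this enzyme is likely to miss the compounds she wants. The pocket is stabilised by phosphate on β1-Ser108. Bacterial wild-type puts it there itself on somewhat over half of its molecules, but C176S emerges without it. Even established pocket activators should perform poorly alone, and agreement between replicates would not expose the problem.

First, blot the screening batch beside wild-type for pSer108, pThr172, total α1 and total β1. The mutation's effect has little independent confirmation, so this check matters. Next, confirm that the batch is functional by looking for synergy between A-769662 and AMP.

Then treat mutant and wild-type with CaMKK2 and MgATP until phosphorylation at both sites stops rising. Once A-769662 alone activates both, retest the series. If she needs Thr172 to stay unphosphorylated, she can instead try ULK1 and MgATP on the mutant for 30 minutes, verifying both sites and including no-ULK1 and S108A controls.

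The budget should follow the repeat screen. She can probably keep her construct.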